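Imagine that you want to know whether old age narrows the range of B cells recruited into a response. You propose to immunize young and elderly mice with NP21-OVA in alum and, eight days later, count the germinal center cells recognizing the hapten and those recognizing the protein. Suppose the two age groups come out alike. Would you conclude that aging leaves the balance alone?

Look at your young controls. With that much hapten, NP-specific cells crowd out nearly all the OVA-specific ones, so the response starts out narrow. If aging does reinforce the front-runner, you have left yourself almost no way to see it.

Take haptens off the design. About nine per OVA gives NP the lead with plenty of OVA binders remaining, while about three gives OVA the lead. Stain for both, confirm that balance in young mice, and compare ratios across ages under each conjugate. Withhold your conclusion until you have both comparisons.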